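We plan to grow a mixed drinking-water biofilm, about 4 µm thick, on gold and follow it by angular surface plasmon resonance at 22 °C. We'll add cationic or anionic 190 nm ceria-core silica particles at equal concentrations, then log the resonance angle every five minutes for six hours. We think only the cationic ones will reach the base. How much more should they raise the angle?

You are predicting the angle from what you add, but it also responds to the film already there, which can change during exposure. When a reading combines a gain with a simultaneous loss, even its sign depends on which is larger.

The plasmon senses only the bottom 300–400 nm. Particles arriving there raise the angle, while loosening of the biofilm can lower it. That is probably why, in a single-species film, the angle can fall for about eight hours whether or not these particles penetrate. For your mixed community this is only a suspicion, but you could see two falling traces and wrongly decide that neither batch got through.

The better early indicator is likely to be the reflectivity at the plasmon minimum, since particles scattering near the gold make the dip shallower. Save full scans without rescaling them individually, and fit each dip for both angle and minimum reflectivity. Inject once both have plateaued, express them as changes from injection, and subtract a particle-free control. Look for a sustained reflectivity rise beyond replicate variation. Don't rely on the waveguide feature near the total internal reflection edge, which can be faint and vanish during exposure.

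To learn how your community behaves, extend the first run to 24–48 hours and check particle depth by confocal imaging. A batch that penetrates should raise the minimum reflectivity early, even if its angle climbs only later.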